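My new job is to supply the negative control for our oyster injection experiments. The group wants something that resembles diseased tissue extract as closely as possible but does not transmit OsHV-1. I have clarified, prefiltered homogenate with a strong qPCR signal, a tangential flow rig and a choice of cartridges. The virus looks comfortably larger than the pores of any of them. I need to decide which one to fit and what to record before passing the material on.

I should begin at 500 kDa and accept the permeate only after testing it in susceptible oysters. Size would steer me towards 750 kDa, yet that grade can let about 5% through, infectious particles included. When the original dose is far above what kills, a twentyfold cut may barely change mortality. I will record genomes per animal as qPCR concentration times injection volume, then compare survival with feed and seawater groups. Persistent infectivity means refiltering or going tighter. The backing for 500 kDa is slight, so I cannot skip that comparison.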